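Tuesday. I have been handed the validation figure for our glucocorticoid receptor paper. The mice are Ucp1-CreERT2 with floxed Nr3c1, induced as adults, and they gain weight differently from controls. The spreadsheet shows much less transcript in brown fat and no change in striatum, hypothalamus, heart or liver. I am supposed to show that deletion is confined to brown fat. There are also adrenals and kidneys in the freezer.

These numbers came from homogenizing selected tissues, so I cannot see rare cells or anything left undissected. Thawing more organs won't solve that. This driver can label a small minority of choroid plexus cells, although the evidence is slim and says nothing about my allele. I'll cross it to Rosa26-tdTomato, match our induction, and image widely, keeping the ventricles intact. The fluorescence will tell me where to test for recombined Nr3c1 by PCR. Meanwhile, my legend will claim only the tissues assayed and identify the choroid plexus as a reported, unchecked site.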